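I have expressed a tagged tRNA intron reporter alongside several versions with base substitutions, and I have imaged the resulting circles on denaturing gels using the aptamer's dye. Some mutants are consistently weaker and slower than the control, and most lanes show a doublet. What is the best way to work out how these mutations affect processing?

Treat where the enzyme cuts and how much circle forms as separate questions. Your gels cannot settle the first. Urea may leave circles partly structured, so equal lengths can migrate differently, and a doublet can contain just one junction.

Begin by predicting each product with the cuts unchanged. Perform RT-PCR with divergent primers, looking for repeats of the circle length as support for circularity. Most importantly, sequence the junctions, using several clones for doublets, and compare each with its own precursor. Retained exon bases or missing intron bases indicate new boundaries.

For efficiency, calculate circle / (circle + precursor) per lane across biological replicates. Check both bands against a loading control to catch precursor instability. To detect a dimmed aptamer, stain in vitro transcribed precursors with the dye and then for total RNA, and compare that ratio with wild type.

Until you have sequences, call the slowdown unexplained and do not hint at miscleavage. Matching junctions leave folding or modification as the main, untested candidates. The supporting evidence is narrow, so check every shifted variant.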